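Dear student,

An immunologist who sorts one nucleated cell into a well expects to sequence one cell. With mouse blood, however, red cells probably slip in alongside, having no nuclei to betray them, and add their RNA. The general difficulty is that an event logged as single can contain very different amounts of material.

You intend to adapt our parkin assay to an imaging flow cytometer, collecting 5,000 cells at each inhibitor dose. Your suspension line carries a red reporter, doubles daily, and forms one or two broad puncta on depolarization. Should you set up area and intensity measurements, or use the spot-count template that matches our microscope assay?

The template logs events without weighing them, and anything packed too closely to resolve gets logged once. Your spot is the immunologist's well, with an unknown load of parkin-bearing mitochondria. I suspect that moderate doses will lighten that load without abolishing the spot, making the inhibitor look too weak. I can't be sure on this instrument, so include a submaximal stimulus and see which measures register it as intermediate.

Take the first option. The extra material is a contaminant for the immunologist, but for you it is the signal. Record each cell's summed punctum area and its ratio of punctum to cytoplasmic intensity, since counts may pass your positive control and still miss partial inhibition.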